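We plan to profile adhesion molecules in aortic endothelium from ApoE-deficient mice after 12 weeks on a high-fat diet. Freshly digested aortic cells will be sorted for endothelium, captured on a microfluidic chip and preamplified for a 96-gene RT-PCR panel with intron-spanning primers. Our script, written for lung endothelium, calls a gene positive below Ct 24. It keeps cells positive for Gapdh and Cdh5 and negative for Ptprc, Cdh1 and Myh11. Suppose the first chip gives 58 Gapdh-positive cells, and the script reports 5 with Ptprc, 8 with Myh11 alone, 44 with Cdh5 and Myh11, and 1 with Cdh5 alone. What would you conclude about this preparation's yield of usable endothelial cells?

Of 58 Gapdh-positive cells, five carry Ptprc and eight look like smooth muscle. The other 45 express Cdh5, and the script keeps only one, so nearly the whole loss comes from the Myh11 exclusion.

Genomic DNA is an unlikely explanation with intron-spanning primers. Doublets could account for some cells, since the two layers lie close together, but 44 of 45 would require almost every endothelial cell to keep a partner through sorting and capture. Atherosclerosis can push endothelium towards a mesenchymal state, but I would expect that in a subset, and Myh11 is a mature contractile marker that fits such a transition poorly.

The rule came from lung, where most endothelium is capillary and smooth muscle is a small part of the digest. There, any Myh11 reasonably suggests the wrong cell. An aortic digest is dominated by smooth muscle, and damaged cells can release abundant Myh11 RNA that travels with their neighbours. Aortic endothelium might also express a little itself. After preamplification, either source could cross Ct 24, and a yes-or-no call would treat that trace like the full content of a muscle cell.

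The eight cells with Myh11 alone provide a useful internal reference. True doublets should have Myh11 near their level, whereas endothelial cells with a trace should come up several cycles later while retaining strong Cdh5.

My reading is that the preparation probably yielded close to 45 usable endothelial cells, about three quarters of those captured, and that the count of one reflects an unsuitable filter. I would keep the Cdh5-positive, Ptprc-negative, Cdh1-negative cells provisionally and make two checks. I would compare their Myh11 Ct values with those eight reference cells, excluding any at muscle-like levels, and inspect the capture-site images, if taken, for paired cells. I am fairly confident the preparation has not failed, but the counts alone cannot establish the exact yield or where the Myh11 comes from.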